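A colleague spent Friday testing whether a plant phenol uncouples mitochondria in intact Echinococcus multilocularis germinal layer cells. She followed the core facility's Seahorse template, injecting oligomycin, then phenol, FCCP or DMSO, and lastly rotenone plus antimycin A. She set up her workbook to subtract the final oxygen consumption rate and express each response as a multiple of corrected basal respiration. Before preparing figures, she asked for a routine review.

Subtracting the last reading is standard, but it assumes that the inhibitors stopped mitochondrial respiration. Mammalian cells typically fall to about a quarter of basal, whereas these cells may not fall at all, despite responding to FCCP. Her corrected basal rate could therefore be tiny or negative, making the multiples meaningless.

She should compare the inhibitors with vehicle and test the same stocks on mammalian cells, since the insensitivity has been described by one laboratory only. A distinct lower plateau would vindicate her workbook.

If there is no response, she can reuse Friday's unsubtracted data. For each well, she should calculate (rate just after − rate just before) / rate just before, using the phenol or control injection. The starting rate must be well clear of cell-free wells. A rise that persists after the inhibitors does not disqualify the phenol.

To claim uncoupling, she needs separate phenol and FCCP titrations, at least three independent experiments with both controls, and TMRE imaging showing depolarization as reduced fluorescence per aggregate area.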